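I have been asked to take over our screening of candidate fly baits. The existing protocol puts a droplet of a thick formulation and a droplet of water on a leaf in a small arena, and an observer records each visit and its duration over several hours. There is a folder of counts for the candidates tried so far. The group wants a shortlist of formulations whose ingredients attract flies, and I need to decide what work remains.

These counts arise whenever a fly meets something on a leaf and stops to inspect it. It may be responding to food, or simply to a moist, visible object. Our baits offer both for hours, while a small water droplet can vanish in little over an hour. Plain agar can draw several times the visits that water does, and sometimes rivals real bait. The folder therefore cannot tell me which ingredients work.

What matters most is putting every candidate directly opposite a persistent blank. I will make it from agar and water alone, heated to dissolve, dispensed warm at the bait volume, and allowed to set without scalding the leaf. A pilot without flies will show which concentration stays raised and bait-sized throughout. I will begin at 1–2%, which is only a starting guess.

Besides bait against agar, I need agar against water to measure the response to the blank, and bait against bait for ranking. Any quick-drying candidate may deserve a water pairing too. Each arena gets two droplets on opposite leaflets, randomised sides and separate drinking water. Seasonal morphs will be tested separately.

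We will write down drying times and keep watching the original positions, since residue can still be eaten. I will compare visits by a paired test with arenas as replicates, model contact time separately as arrestment, and report bait-to-agar ratios with confidence intervals. Then I will repeat this for the period before drying. That restriction would not rescue the old counts, as agar may outdraw water that is still wet.

I must not pool blanks or chain ratios across pairings, because agar that is busy beside water can be almost ignored beside food.

Candidates that beat agar make the shortlist, with field performance still untested. The others are unproven, though they may stimulate feeding. Evidence for the blank effect is thin and its mechanism unknown, so I will judge its size from our own agar-versus-water arenas.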